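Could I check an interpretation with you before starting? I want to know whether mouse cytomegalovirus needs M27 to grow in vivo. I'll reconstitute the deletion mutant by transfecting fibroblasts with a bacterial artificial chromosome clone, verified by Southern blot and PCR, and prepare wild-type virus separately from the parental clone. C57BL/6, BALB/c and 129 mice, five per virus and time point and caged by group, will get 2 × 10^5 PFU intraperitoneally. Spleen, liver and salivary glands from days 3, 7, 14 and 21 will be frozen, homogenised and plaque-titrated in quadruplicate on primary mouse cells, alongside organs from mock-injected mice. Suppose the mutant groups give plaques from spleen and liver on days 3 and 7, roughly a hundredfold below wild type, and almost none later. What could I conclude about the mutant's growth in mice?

The interpretation rests on what made those plaques. A plaque doesn't reveal its genotype, so I'd first ask whether a little wild-type virus in the mutant stock could account for the low titres. That would be a real possibility if you had made the mutant by recombination in infected cells and then had to purify it away from its parent. But yours starts from a verified bacterial clone, transfected into uninfected fibroblasts, so there is no parental genome to carry over or to repair the deletion. The wild type is prepared separately and the mice are caged by group, which leaves only a handling accident, with nothing here to suggest one. The time course points the same way, since wild type seeded early would tend to grow on and appear in the salivary glands at days 14 and 21, whereas your virus all but disappears.

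Could the plaques just be surviving inoculum? Free virus loses infectivity and is cleared quickly in an animal, so infectious virus in both spleen and liver a week after injection means that new virus has been made. The mock organs cover any cell damage from the homogenates themselves.

That leaves the size of the effect. A hundredfold difference is well beyond the usual scatter among five mice, and you have matched doses and three mouse strains. The near absence of plaques later means that the mutant falls to around or below your detection limit, although latent genomes could remain.

You could conclude that M27 is not essential for replication in mice, but is needed for normal growth. The mutant replicates in spleen and liver during the first week, reaches roughly 1% of wild-type titres, and fails to sustain an appreciable productive infection afterwards, including in the salivary glands.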